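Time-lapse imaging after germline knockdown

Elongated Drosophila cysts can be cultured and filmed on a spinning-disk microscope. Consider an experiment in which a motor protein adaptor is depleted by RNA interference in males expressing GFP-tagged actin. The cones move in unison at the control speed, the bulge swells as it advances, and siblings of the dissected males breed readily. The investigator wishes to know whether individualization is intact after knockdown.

The fluorescent tag is on actin, so the membranes that define an individual spermatid never appear in these movies. Cones can complete their journey without enclosing cells, and breeding needs only some cysts to succeed. Failure on the order of half the cysts can thus escape notice, though too few cases are known to say how often.

Resolve the question with transmission electron microscopy of testis cross-sections. Use several knockdown males and matched driver controls, two to four days after eclosion. Restrict scoring to central cysts whose mitochondrial derivatives have differentiated and whose major derivative is dark. Younger cysts naturally share cytoplasm, and controls reveal how often these rules let them in.

First assess whether all 64 spermatids are separately bounded by membrane, treating multiple axonemes in one cytoplasm as failure. Then assess retained cytoplasm as its own outcome, because enclosure does not guarantee clearance. Express each as a fraction of cysts per male. Individualization can be called intact only when both agree with controls within a preset margin.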